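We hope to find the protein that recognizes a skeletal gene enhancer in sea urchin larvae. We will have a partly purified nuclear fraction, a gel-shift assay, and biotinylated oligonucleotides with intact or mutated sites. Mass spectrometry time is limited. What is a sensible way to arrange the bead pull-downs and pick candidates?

Most people would run the two baits once and discard shared proteins. That can leave a crowded list, and it risks losing the factor if a little binds the mutant.

Try swapping the supernatants. Bind at 0.15 M KCl with 15 µg/mL poly(dI-dC), then give each unbound fraction fresh beads carrying the other bait. Wash with progressively higher salt and elute at 1 M KCl. The intact site removes much of the factor before that half reaches mutant beads, leaving a control better suited to subtraction. Where lists get shorter, the first beads may be trapping sticky proteins, or richer input on fewer beads may be responsible.

Subtract, rank by spectral count, and assay the best candidates both alone and pooled, in case they bind as a complex. Follow with competition and supershift.

An advantage over one pass isn't assured, so first compare all four eluates from a small run with matched bead volumes, using silver stain and gel shift. Book the instrument for swapped samples if background or control activity declines and most intact-site activity remains. Otherwise, submit single-pass samples.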